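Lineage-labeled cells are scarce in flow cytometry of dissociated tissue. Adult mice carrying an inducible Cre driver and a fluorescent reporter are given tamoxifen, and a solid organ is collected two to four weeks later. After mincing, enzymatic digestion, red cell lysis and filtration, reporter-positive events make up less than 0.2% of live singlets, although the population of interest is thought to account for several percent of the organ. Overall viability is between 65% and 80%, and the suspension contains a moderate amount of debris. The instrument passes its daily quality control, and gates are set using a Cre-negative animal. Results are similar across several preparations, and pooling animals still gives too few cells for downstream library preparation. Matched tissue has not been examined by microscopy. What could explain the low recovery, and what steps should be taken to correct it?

The best bet is that labeled cells are being lost during dissociation, but poor recombination looks identical by flow. Microscopy separates them fastest: fix part of the next organ for cryosections, stain for the reporter and a population marker, and digest the rest.

1. If sections are well labeled, examine the material left on the strainer. Fluorescence there means incomplete release. Try 1 to 2 mg/mL collagenase with dispase and 0.1 mg/mL DNase I at 37°C, sampling at 20, 40 and 60 minutes.

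2. If cells are released but disappear, they may be dying or being discarded, which overall viability can conceal. Check supernatants and the dead cell gate, shorten digestion and lysis, and use wide-bore tips and a 100 µm strainer.

3. If the final suspension contains plenty of fluorescent cells, backgate from all reporter-positive events, since large cells often fall outside scatter and singlet gates. Stain for CD45 too, because easily released leukocytes inflate the denominator.

4. If sections are sparsely labeled, improve induction with fresh tamoxifen at 75 to 100 mg/kg for five days, then reconsider the driver and reporter. Even a bright reporter can recombine poorly when Cre activity is limited, so compare yours in littermates with a sensitive one such as Ai14. If the marker itself is rare, the expected abundance was too high.

Neurons, adipocytes and cardiomyocytes rarely survive routine preparation, so isolate nuclei instead, using a nuclear tag such as Sun1-GFP. Otherwise, plate-based or low-input libraries can work with a few hundred sorted cells.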